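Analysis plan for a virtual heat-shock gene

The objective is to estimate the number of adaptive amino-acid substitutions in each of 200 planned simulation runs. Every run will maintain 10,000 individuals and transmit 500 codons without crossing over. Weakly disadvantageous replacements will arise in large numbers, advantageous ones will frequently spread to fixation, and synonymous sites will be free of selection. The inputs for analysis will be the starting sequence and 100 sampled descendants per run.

We will calculate the McDonald–Kreitman quantity kA − kS × PA/(PS + 1). Subscripts A and S denote amino-acid and synonymous changes, k denotes substitutions, and P denotes variants whose non-ancestral allele appears in 15 to 99 descendants.

The conventional cutoff of 75 descendants inflates estimates in this type of simulation, because disadvantageous mutations swept to fixation through linkage are classed as adaptive. Admitting the commonest variants reduces that error, although a residue is possible. We will tabulate the 15–75% result for comparison and base our conclusions on the wider range.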